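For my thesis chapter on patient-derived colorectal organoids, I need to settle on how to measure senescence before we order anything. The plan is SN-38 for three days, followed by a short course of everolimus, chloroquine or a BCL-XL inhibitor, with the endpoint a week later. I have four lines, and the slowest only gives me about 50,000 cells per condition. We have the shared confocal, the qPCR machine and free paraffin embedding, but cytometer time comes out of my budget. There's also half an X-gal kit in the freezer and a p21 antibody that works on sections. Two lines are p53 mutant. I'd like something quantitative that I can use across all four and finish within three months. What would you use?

I'd use multiplex immunofluorescence on paraffin sections, scoring the fraction of cells that are EdU negative and lamin B1 low, with a regrowth assay to confirm lasting arrest. This needs few cells and doesn't depend on p53. Keep p21 as supporting evidence, since the mutant lines may barely induce it. X-gal is a poor primary endpoint here because chloroquine and everolimus both alter lysosomes, and the enzyme doesn't survive paraffin processing. Even a week off chloroquine may not restore the stain, though that is uncertain, so check any loss of blue cells against your EdU and lamin B1 score.

Split your 50,000 cells into roughly 30,000 for sections, 15,000 for RNA and 5,000 for regrowth. Give 10 µM EdU for the last 24 hours, release the organoids cold, fix in 4% paraformaldehyde for an hour and pre-embed in agarose. Coat tips with BSA and tint the agarose so you don't lose the pellet. Stain for EdU, lamin B1 and DAPI, with p21 and cleaved caspase-3 on the adjacent section. Score at least 500 nuclei across 20 or more organoids in QuPath, excluding apoptotic cells and setting thresholds from each line's untreated control.

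Before harvesting, image the wells for organoid number and size, since percentages alone won't show whether cells were eliminated. Replate the regrowth aliquot without drug for two weeks, and run qPCR for LMNB1, MKI67, CDKN1A and CXCL8. Everolimus can suppress secretory genes without killing anything, so a fall in CXCL8 alone isn't clearance.

Spend the first three weeks on a pilot, trying about 1 to 30 nM SN-38 to find a dose per line that arrests without wiping out the culture. That leaves time for three overlapping repeats, each including vehicle, SN-38 alone and each second drug alone. Start expanding the slow line now, and passage untreated controls so they don't overgrow.

Order an imaging EdU kit, a paraffin-validated lamin B1 antibody, cleaved caspase-3 antibody, primers and a low-input RNA kit. If lamin B1 separates poorly in the pilot, use EdU negativity plus nuclear enlargement. If embedding loses too much material, switch to whole mounts on the confocal.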